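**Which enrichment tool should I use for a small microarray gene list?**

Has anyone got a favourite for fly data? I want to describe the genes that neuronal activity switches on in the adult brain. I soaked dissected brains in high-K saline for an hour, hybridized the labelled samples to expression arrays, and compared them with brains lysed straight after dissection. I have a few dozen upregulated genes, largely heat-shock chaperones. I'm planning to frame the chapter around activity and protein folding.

**Best answer**

Before running enrichment, redo the treatment with a 90-minute harvest. One hour is customary because it works for optogenetic and thermogenetic stimulation. Potassium is slower to induce genes in dissected fly brains, for reasons that aren't known, and an hour mostly catches stress genes. Any tool would report protein folding from that list. Look up hr38 and sr on your arrays: rises of only around twofold would fit this explanation. Another half hour should give a much longer list with larger changes.

Use 85–90 mM KCl with a matching reduction in NaCl, keep the brains in it the whole time, and lyse promptly. Keep your fresh controls, but add brains that spend the same 90 minutes in regular saline. Your present contrast can't separate potassium from sitting in a dish.

The optimum isn't well mapped, so try 60, 90 and 120 minutes if you can afford it. Pick the first with convincing markers and no dominance of stress genes. Finally, test your main hits with a different stimulus, because these lists overlap surprisingly little.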